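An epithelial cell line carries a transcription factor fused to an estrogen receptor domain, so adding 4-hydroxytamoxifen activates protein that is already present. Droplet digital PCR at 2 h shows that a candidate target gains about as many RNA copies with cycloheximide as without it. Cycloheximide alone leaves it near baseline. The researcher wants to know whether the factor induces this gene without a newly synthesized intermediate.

Copies at 2 h equal starting copies plus everything transcribed minus everything degraded. Blocking translation can reduce early transcription by removing an intermediate, yet prolong later transcription by removing a feedback repressor. These changes can cancel, and neither need appear without activation. Equal totals therefore cannot establish independence from new protein.

Compensation has had least time to act when the RNA first rises, so measure then as well. From untreated (U), activated (S) and activated-plus-cycloheximide (B) counts, calculate 1 − (B − U)/(S − U). An early value of 0.2–0.8 suggests that full induction needs new protein, despite later equality.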